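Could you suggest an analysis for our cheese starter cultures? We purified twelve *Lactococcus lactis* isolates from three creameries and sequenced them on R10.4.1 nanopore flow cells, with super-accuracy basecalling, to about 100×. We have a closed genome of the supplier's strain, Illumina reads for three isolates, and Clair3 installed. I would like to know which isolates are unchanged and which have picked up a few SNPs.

Map to the supplier's genome and call with both Clair3 (`--haploid_precise`) and BCFtools. That option silently deletes real SNPs mislabelled as heterozygous, so a changed starter can look unchanged. Admitting every heterozygous call adds more errors than it fixes, and rechecking Clair3's list misses SNPs lost from all carriers.

Pool both callers' filtered sites and recount them in all twelve isolates, assigning N unless both strands show a clear majority. Keep uniquely mapped repeats of normal depth. Mapping does not always beat assembly, so validate both against your Illumina reads and check borderline groups with polished assemblies.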